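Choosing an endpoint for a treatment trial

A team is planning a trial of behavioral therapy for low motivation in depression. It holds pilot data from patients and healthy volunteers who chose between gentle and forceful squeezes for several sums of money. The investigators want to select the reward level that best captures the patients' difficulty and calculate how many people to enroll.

Both decisions depend on who makes up the pilot averages. People who squeeze hard on every trial can be about three times as common among patients. They make patients appear more willing at small rewards and can conceal a large-reward deficit in the rest. An endpoint chosen from pooled results may therefore miss the difficulty, even when the model includes participant random effects.

Begin by plotting individual choices against reward. Tabulate always-hard and always-easy responders separately by group, and compare frequencies with Fisher's exact test. Fit one mixed logistic model twice, with and without them, and report group contrasts with confidence intervals at each reward.

Only then choose the endpoint and prespecify the primary sample. A deficit appearing after exclusion describes flexible responders only, and needs caution because removing always-hard patients itself lowers the patient mean. Plan to report the frequency of inflexibility alongside it.

To retain power after losing a quarter of patients, divide the required number by 0.75. Laboratories differ on whether the imbalance occurs, so check that allowance against the pilot.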